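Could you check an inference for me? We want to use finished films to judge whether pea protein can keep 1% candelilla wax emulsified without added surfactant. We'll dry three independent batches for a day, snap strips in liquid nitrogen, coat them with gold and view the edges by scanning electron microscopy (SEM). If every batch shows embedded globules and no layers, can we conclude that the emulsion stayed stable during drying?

The usual objection would be that one preparation might be a fluke, but your three batches cover that. I'm more concerned that you would be treating an unseen boundary as a nonexistent one. A boundary appears only if it produces the kind of contrast being recorded, and two different substances can break with much the same texture.

Your gold-coated edge mainly reports relief, which probably lets waxy zones blend into the protein. The error would favour stability, and you might drop a surfactant that you need.

So no, that conclusion wouldn't follow. These films can show globules and no layers in fracture SEM while carrying separated wax on top and underneath. Globules establish only that some stayed inside.

Dye the wax with Sudan III before emulsifying. Stand a portion of emulsion at the drying temperature for at least the drying time, and take a coloured cream layer as a warning. Cast the rest, and inspect cross-sections by differential interference contrast at about 200× against a wax-free film. Survey each face by SEM too. Call the wax dispersed only if colour extends through the thickness without bands and neither face shows a deposit.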